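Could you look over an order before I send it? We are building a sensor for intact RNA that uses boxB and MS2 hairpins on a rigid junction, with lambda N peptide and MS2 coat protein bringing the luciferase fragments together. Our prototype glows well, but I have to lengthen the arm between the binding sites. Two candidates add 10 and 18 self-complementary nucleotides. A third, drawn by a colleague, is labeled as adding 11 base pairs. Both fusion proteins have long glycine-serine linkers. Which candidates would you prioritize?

Convert all three designs to added base pairs before comparing them. Fold each complete RNA to get the counts. The first two inserts form both sides of their helix, so expect five and nine pairs. Your colleague's is already in pairs and stays at eleven.

Next, multiply by 33 degrees to get about 165, 297 and 363 degrees. At 0.28 nm per pair, the arm grows by about 1.4, 2.5 and 3.1 nm.

Prioritize the two longer designs. Both approach a full revolution and should retain part of the prototype's output. The shortest looks like a full revolution only if you count each nucleotide as a step. It actually points the fragments apart and may read at background, even with your linkers.

I would treat this as a prediction, since the supporting evidence comes from one family of MS2/PP7 scaffolds. Order intermediate lengths out to 24 added nucleotides, try both hairpin orders, and compare matched RNA amounts against reporter alone. If light disappears and then returns with length, choose from the rebound.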